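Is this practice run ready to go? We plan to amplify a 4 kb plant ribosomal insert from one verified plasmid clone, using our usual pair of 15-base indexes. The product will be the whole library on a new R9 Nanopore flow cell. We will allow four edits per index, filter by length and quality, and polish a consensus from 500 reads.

Accepting rough matches to a label raises the question of what else could be accepted. In a pool of specimens, allowing four edits instead of two can increase consensus error roughly tenfold, probably because reads from different taxa end up together. Pooled runs therefore need strict matching, with depth supplied by more sequencing.

That mixing requires another specimen to supply the reads. Your library contains the product of one clone, and a new flow cell holds nothing from earlier runs. However badly an index is read, the insert attached to it still belongs in your only bin. Go ahead at four edits, filter as planned, and polish your 500 reads.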